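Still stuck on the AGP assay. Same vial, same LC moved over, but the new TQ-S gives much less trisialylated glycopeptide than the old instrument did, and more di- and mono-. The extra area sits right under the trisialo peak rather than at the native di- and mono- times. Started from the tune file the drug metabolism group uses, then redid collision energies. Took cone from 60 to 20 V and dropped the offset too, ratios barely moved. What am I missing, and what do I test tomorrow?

My best bet is too much desolvation heat and gas in the inherited tune. Coelution with the trisialo peak points to sialic acid loss after the column and before Q1, and drug metabolism tunes often run desolvation at 500 to 650 °C with high gas flow. On a TQ-S, the loss can depend on spraying and drying conditions while barely responding to cone or offset.

Tomorrow, inject the same vial at the current settings, then near 400 °C, 400 L/h desolvation gas and 3 kV capillary (or your current voltage if lower). Vary those three together in high and low combinations with repeated centre points, letting each settle. Capillary will probably matter least. Go down to 300 or 250 °C if needed, and keep the source block around 120 °C. Track the coeluting di- and mono- area relative to trisialo, plus absolute trisialo area, since too little drying costs signal, especially at faster LC flows.

If the ratio stays flat, save the tune and reduce the StepWave DC offsets, which can also activate ions, one at a time, asking Waters for their labile compound settings. If that fails too, monitor the disialo transition alone. Should the extra peak vanish, it was crosstalk between channels sharing a product ion, so lengthen the interchannel delay.

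Once it improves, set cone and offset for sensitivity, provided the ratio holds, and recheck the trisialo charge states, which can shift between instruments. If some loss remains, integrate di- and mono- only at their native times and correct the trisialo response against a sample measured on the old instrument, provided the loss is stable.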